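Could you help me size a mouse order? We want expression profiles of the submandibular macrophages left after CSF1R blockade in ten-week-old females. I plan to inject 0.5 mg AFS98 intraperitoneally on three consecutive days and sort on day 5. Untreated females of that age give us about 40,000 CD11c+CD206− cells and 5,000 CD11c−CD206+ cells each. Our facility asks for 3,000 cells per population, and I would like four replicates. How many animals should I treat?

Brief blockade can deplete these populations unequally, even though both need CSF1R to develop. One overall depletion figure would mostly describe your abundant CD11c+ cells, which should fall markedly.

Results for CD206+ cells are mixed across labs. They can be relatively spared at intravenous totals of 0.75–1.4 mg, yet fall heavily at 3 mg intraperitoneally. Dose, route, sex, timing and gating are all untested as explanations, so you will have to check your own schedule. Here is what I would do.

1. Keep your age-matched sorted yields as baselines. Imaging may show more CD206+ cells than digestion releases.

2. Assume heavy loss of both for now. Retentions of 0.05–0.2 are reasonable placeholders, and I would take 0.05.

3. Multiply each baseline by its retention, giving 2,000 CD11c+ and 250 CD206+ cells per mouse. Mice per replicate equals required cells × safety factor ÷ treated yield, rounded up. With a factor of 1.5, you get three and eighteen. Take the larger, and provisionally budget 72 treated mice for four replicates.

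4. Before ordering them, give a few mice your exact regimen and a few isotype antibody. For each subset, divide treated by control cells per gland and recalculate. Avoid percentages, because a spared subset gains share without gaining cells. This step matters most. If CD206+ retention were 0.7, that subset would need only two mice. CD11c+ cells, if still at 0.05, would become limiting at three, cutting your treated total to twelve.

5. Stain pilot sections for F4/80 and CD163. Cells that remain in the tissue but are missing from the sort suggest poor extraction.

Describe the depletion as selective only if counts and sections agree. Even then, keep isotype samples in the sequencing, because surviving cells may have altered expression.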